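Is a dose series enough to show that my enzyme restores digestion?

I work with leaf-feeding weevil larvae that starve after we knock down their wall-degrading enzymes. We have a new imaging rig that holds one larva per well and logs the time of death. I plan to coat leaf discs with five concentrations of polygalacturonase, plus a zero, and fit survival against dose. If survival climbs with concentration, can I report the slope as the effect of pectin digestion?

Best answer: No, because edible protein climbs along the same axis. Your larvae struggle to reach the protein inside leaf cells, whereas the coating is freely available. Even a dose that looks negligible beside total leaf protein may prolong life, so inactive enzyme could produce a rising curve too.

Run two parallel series at matching masses, one with boiled polygalacturonase and one with serum albumin. Keep the wetting agent constant, and verify that only the active preparation digests pectin, including after ingestion.

Expect both added curves to lie between the zero-dose baseline and the active curve. Size the experiment for those narrower gaps, since halving a difference takes roughly four times as many larvae. If wells are scarce, drop some concentrations to keep the controls.

Fit a Cox model with preparation, dose and their interaction, accounting for plate. At each dose, active versus boiled estimates catalysis, while albumin versus zero estimates the benefit of protein.

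Evidence for this partial rescue is narrow and does not establish its dose dependence, so pilot your highest and lowest concentrations first.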